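A rising correlation between two proteins in super-resolution images is easily read as their moving together. Yet one may only have become more plentiful. Scarce proteins give patchy, noisy images, which probably depress the coefficient. Whenever a measure depends partly on the material available for detection, well-supplied samples can look biologically special.

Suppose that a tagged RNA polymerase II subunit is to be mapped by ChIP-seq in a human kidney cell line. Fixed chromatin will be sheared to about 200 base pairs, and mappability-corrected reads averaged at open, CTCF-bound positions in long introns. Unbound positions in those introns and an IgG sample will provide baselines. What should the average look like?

Available material varies here too, although it adds background instead of reducing noise. Where protein abundance can imitate colocalisation, DNA abundance can imitate binding. Expect a central rise, possibly two- to threefold, even if polymerase never slows. Such sites can be that overrepresented before immunoprecipitation, probably because open chromatin breaks up and is collected more efficiently. Both baselines may stay level, encouraging a mistaken report of pausing.

The informative quantity is ChIP signal per input read. Sequence input from the same preparation at similar depth, process it identically, and test whether the ratio differs between bound and unbound positions. The rise will probably vanish. Should some remain, check for a hollow in the input profile. Because highly active regions can exceed input even without the target, finish by using the same tag antibody on untagged cells, where real enrichment should disappear.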